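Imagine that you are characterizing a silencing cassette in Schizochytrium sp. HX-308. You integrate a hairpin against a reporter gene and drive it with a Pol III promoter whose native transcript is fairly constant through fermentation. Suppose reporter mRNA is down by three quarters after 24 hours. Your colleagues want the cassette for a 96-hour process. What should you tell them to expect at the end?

Tell them to expect less, by an amount you still have to measure. In this strain, reporter knockdown is weaker at 60 and 96 hours than at 24, across several promoters. Choosing a steady promoter doesn't protect you. That picture appears to rest on one hairpin, though, so yours could differ.

Why does it happen? Probably because the strain lacks an RNA-dependent RNA polymerase, or RdRP, to amplify the signal. It could also be that hairpin production or the silencing machinery runs down as cells turn to storing lipid.

You can act without settling that. Grow three independent transformants and run RT-qPCR at all three ages, using equally old cells without the hairpin and a reference gene that stays level across phases.

If you find a loss that matters, introduce the RdRP from Schizosaccharomyces pombe. It steadies silencing in this strain, improving 96-hour reporter knockdown by roughly 20%. It is another transgene, so watch growth and titer. And don't turn that 20% into a correction, because the gain needn't equal the loss. Give your colleagues the number you measure at 96 hours.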